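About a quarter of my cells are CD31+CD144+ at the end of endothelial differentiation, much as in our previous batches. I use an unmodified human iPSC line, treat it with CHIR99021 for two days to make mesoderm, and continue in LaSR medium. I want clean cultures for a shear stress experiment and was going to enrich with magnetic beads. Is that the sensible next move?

Endothelial purity can depend heavily on the base medium when forced ETV2 converts pluripotent cells directly. In that setting, LaSR may leave about two-thirds unconverted, and insulin itself lowers purity. The remedy there is to induce a nearly confluent culture in plain DMEM/F12, tolerate the losses and expand later. Even that benefit is inconsistent across labs and needs checking in parallel wells.

Your line is unmodified and passes through mesoderm, so there is no forced ETV2 step to improve. LaSR suits your route, and a mixed population is its normal product. Removing the supplements could cost you cells with no assured gain.

Carry on with the beads. Dissociate to single cells, strain out clumps and save a small unsorted sample. Enrich for CD31 according to the manufacturer's instructions, then plate in your usual endothelial medium. Measure CD31 and CD144 before and after enrichment, and repeat the separation if too many negative cells remain. Confirm cobblestone morphology and acetylated LDL uptake before applying shear.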